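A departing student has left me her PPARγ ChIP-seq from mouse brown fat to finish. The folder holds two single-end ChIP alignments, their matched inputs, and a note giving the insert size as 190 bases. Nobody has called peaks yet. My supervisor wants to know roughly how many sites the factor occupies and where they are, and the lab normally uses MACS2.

That number could depend heavily on the input. MACS2 uses it for local background in place of the ChIP's own surroundings, so a patchy input may set the bar too low and multiply the calls severalfold.

I'll therefore run each ChIP with and without `-c`, holding `--nomodel --extsize 190 -g mm -q 0.05` constant, and subtract the blacklist. Then I'll compare totals and overlaps, and see how much disappears at `-q 0.01`.

What decides it is the quality of the peaks unique to each run, viewed apart from the strong shared ones. Do their summits stand above the neighboring ChIP signal? Is the PPAR motif commoner there than in matched random regions? If the input's extras mostly fail, I'll use the no-control calls, minus obvious input pileups. If they hold up, or the input chiefly clears out artifacts, I'll keep it. There is too little evidence to drop inputs by habit.

Fabp4 should still have its peaks, and my supervisor gets every count alongside the one I choose.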